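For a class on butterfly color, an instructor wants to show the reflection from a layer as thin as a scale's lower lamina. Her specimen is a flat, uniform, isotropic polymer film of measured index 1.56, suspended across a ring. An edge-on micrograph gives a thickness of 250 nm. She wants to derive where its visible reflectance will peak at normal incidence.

Light returning from the back surface travels an extra optical distance of 2nd, for index n and thickness d. The front reflection flips by half a cycle, so reinforcement requires 2nd = (m + ½)λ, with m an integer.

Real scale laminae often peak 40–80 nm redder than this predicts from sections, as if 20–25 nm thicker. Tilt and coating do not explain that, and labs differ, so scales need local calibration.

This specimen, however, is uniform polymer of known index, so the equation applies unchanged. With m = 1, expect 2 × 1.56 × 250/1.5 = 520 nm.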